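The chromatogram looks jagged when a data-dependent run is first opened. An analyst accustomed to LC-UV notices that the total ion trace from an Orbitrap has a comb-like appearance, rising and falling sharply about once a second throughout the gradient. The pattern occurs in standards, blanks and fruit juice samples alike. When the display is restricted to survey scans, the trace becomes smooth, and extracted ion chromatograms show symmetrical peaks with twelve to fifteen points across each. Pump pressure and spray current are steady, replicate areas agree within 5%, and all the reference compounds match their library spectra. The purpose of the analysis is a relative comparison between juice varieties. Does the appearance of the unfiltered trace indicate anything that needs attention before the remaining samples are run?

No, this is the normal appearance of a data-dependent run, and the remaining samples can go ahead with the method unchanged.

Unlike a UV trace, the unfiltered total ion trace joins together two different kinds of measurement. Each survey scan records ions across the whole mass range, whereas the MS2 scans that follow record only fragments from one narrow precursor window and usually have much less total signal. Plotting them in sequence produces a comb, and its spacing of about a second is simply the cycle time.

The smooth survey trace confirms this, since a real spray or pumping fluctuation would survive the filtering. Twelve to fifteen points per peak is enough for reliable integration, and agreement within 5% is ample for comparing varieties.

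For the rest of the batch, ordinary good practice is enough:

1. Save a display layout with the MS1 filter applied. A survey-scan base peak chromatogram usually looks most familiar to someone used to UV.

2. Integrate extracted ion chromatograms from survey scans only, using a window of about 5 ppm. Keep MS2 for identification, because it is triggered too irregularly to give dependable areas.

3. Randomise the varieties and inject a pooled juice QC every six to ten samples, so that drift cannot pass for a varietal difference.

4. Compare each compound with itself across samples, since different compounds ionise with different efficiencies. A diluted sample or labelled internal standard helps check that an important difference is not caused by suppression.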